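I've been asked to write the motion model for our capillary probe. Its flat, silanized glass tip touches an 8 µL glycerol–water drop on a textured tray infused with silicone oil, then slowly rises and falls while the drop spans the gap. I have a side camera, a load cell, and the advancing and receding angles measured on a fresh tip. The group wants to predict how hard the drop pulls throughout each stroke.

Measure the tip's angle against height after it has met the oily drop, and build the model on that curve. Oil can cloak the drop and climb to the glass, where it may form a pinning ridge instead of a lubricating film. I should allow for roughly twice the dry angle range, with no advancing or receding plateaus. The tray end will do nearly all the sliding, so neither my fresh-tip angles nor a freely slipping tip is a safe assumption.

I'll track angle and contact radius separately at both ends, in both directions. To test for pinning, I'll inflate and deflate a sessile drop on spare glass before and after oil reaches it, looking for a wider range. Dyed oil will confirm transfer.

Then I'll get the cloaked tension γ by pendant drop and compare the load cell with F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), using the tip's contact radius R, angle θ and signed curvature radii.

The ridge is inferred from limited evidence at slow speeds, so faster strokes need their own check.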